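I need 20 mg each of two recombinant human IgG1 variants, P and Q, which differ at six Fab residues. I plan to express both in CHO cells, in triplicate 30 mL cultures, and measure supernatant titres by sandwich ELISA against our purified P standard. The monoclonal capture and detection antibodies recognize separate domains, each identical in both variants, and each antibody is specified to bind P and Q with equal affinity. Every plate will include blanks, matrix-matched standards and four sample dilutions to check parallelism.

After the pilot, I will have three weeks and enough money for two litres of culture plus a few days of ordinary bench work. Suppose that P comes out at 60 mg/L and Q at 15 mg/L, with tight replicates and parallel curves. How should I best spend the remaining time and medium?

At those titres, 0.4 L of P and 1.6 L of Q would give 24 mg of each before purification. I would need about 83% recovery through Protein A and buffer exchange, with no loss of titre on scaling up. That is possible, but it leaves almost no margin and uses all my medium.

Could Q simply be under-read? Nothing on my plates excludes it, because no well contains a known amount of Q. Matrix matching deals with the medium, and parallelism shows that the curves have the same shape, but a constant error in response passes both checks. Equal affinities do not close the gap either, since being held by the first antibody could change how Q presents its other epitope. I cannot say that this is happening, but the whole allocation depends on it.

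I will spend two days making a Q standard from the pooled pilot, which should contain over a milligram even at the low reading. After Protein A purification, I will quantify it by absorbance at 280 nm and run known amounts of P and Q side by side in matched medium, together with saved pilot supernatants.

If Q's titre against its own standard is near 60 mg/L, there is no expression problem, and a litre each gives ample margin. If it stays near 15 mg/L, I will use the unequal split and accept the tight recovery.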